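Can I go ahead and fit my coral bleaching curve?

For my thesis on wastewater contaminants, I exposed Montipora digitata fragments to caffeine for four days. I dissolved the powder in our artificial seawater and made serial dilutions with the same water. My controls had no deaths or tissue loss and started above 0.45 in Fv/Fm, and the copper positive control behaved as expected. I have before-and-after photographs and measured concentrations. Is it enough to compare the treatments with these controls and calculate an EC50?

Yes, that is the right analysis. The time to doubt an apparently healthy control is when it contains a carrier such as dimethylformamide. That solvent can cause this species to push out its digestive filaments even though the standard endpoints look normal. Your caffeine was dissolved in seawater alone, so there is no carrier effect to look for.

Work out each fragment's increase in greyscale brightness, then rescale over the entire experiment using 100 × (value − minimum)/(maximum − minimum). The proposed ceiling for negative controls is 30% on that relative scale. Yours already meet the suggested criteria for survival, tissue loss and starting Fv/Fm.

Next, calculate 100 × measured/nominal for your water samples. If that lies outside 80–120%, put mean measured concentrations on the x-axis. Note any loss above 20% between renewals, which would call for more frequent water changes.

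Then fit the curve with your seawater controls as the baseline, and give the EC50 with its confidence interval. If you can also estimate an LC50, draw your conclusion from whichever is lower.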